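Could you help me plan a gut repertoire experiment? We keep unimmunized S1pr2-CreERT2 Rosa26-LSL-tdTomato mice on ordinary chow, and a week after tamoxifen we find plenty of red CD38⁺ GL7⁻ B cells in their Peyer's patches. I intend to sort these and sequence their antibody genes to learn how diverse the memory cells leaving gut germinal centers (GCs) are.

Your sort would probably pool two repertoires. This driver also marks activated cells that become memory without entering GCs, and Peyer's patches contain both kinds. After protein immunization, roughly half can be GC-independent, even with delayed tamoxifen. An IgA gate would sacrifice unswitched GC progeny, while antigen bait can favor the unwanted cells.

I would separate them by how much they have divided.

1. Breed S1pr2-CreERT2, Rosa26-LSL-ZsGreen, Vav-tTA, Col1a1-tetO-H2B-mCherry mice. Your tdTomato must go because it overlaps with mCherry.
2. Halt mCherry production with 2 mg intraperitoneal doxycycline, followed by six days of 1 g/L in 5% sucrose water.
3. Gavage tamoxifen three days after the injection, and collect patches three to ten days later.
4. Split green CD38⁺ GL7⁻ B cells by mCherry, using each animal's follicular cells as bright and GC cells as dim references.
5. Sequence both fractions, treating the dim one as predominantly GC-derived.

Gut proportions may differ, and findings vary among labs, so verify that your dim fraction carries more somatic mutations.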